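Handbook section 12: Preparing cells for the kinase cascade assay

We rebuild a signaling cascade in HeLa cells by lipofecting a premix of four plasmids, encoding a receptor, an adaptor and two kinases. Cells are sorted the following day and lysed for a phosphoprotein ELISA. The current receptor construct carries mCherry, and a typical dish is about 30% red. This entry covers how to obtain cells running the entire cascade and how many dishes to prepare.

Cells can hold thousands of plasmid copies without expressing every construct. With four plasmids, perhaps only a third of expressing cells show all four, so mCherry alone cannot identify complete cascades.

1. Give each plasmid a distinguishable reporter, because each needs its own evidence of expression. If channels are scarce, combine genes onto fewer plasmids.
2. Transfect each plasmid alone to provide compensation controls.
3. Prepare four mixes, each omitting one plasmid. Set each color's threshold on the mix lacking it, which accounts for background from the other colors.
4. Collect live singlets above all four thresholds. Record the any-positive and all-positive fractions separately, since only the latter describes usable cells.
5. Pilot both fixed total DNA and a full dose of each plasmid. Compare all-positive yield, geometric mean intensity and viability, because extra DNA may only add toxicity.
6. Divide the required cell number by the all-positive fraction, and allow for sorting losses. Trust your pilot here, as the one-third estimate rests on limited evidence.
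7. Reanalyze sorted cells to confirm purity.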